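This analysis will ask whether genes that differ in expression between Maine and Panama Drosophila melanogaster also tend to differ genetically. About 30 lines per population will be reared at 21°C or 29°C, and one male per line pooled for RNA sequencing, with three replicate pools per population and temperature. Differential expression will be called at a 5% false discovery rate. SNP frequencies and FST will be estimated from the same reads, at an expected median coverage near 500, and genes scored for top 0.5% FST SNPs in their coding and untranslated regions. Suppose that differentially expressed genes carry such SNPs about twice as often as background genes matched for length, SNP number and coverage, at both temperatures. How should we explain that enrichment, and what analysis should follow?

Because the same reads supply both measurements, I would first ask whether expression could manufacture differentiation. Homogenizing and pooling males weights each allele by its RNA output. However, a population-wide expression change scales both alleles equally, and a cis variant at equal frequency in both populations is distorted equally in both. Even with a twofold allelic effect, true frequencies of 0.30 and 0.60 become about 0.46 and 0.75, leaving the gap almost unchanged. Other starting frequencies give some inflation or shrinkage, but this mostly modifies differentiation that already exists. A few males dominating a transcript could add false outliers, but with about 30 lines, doubling the rate would require this to be common and concentrated in your differentially expressed genes.

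The handling has side effects too. Rearing temperature alters RNA editing, which reverse transcription records as apparent A-to-G variants. These sites are a small, maskable minority, and they are unlikely to produce similar enrichment at both temperatures.

Linkage matters more for interpretation. Clinal inversions, especially In(3R)Payne, can carry expression differences and high-FST SNPs together across many genes. That association would be real, but it would represent fewer independent events than the gene count suggests.

The likeliest explanation is that geographically differentiated cis-regulatory variation contributes to the expression differences. Your outlier SNPs may act directly, for example through UTR effects on transcript stability, or may tag nearby promoter and enhancer variants. This fits spatially varying selection, although admixture and drift could also contribute.

Next, I would split the enrichment among 5′ UTR, 3′ UTR, synonymous and nonsynonymous sites, and repeat it by chromosome arm and inside versus outside inversions. Then check the leading genes against genomic DNA frequencies, including their flanking regions. Allele-specific expression in Maine × Panama F1 males at both temperatures would test the cis explanation directly.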